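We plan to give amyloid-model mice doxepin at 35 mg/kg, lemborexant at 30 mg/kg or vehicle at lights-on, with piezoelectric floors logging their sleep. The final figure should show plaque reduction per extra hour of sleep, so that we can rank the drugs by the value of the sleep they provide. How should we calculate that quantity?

The usual calculation divides plaque reduction by piezo sleep gain, but that denominator contains a drug-dependent error.

The floor infers sleep from movement and breathing. Write its reading as P = S + B, where S is sleep scored by EEG/EMG and B is bias. Subtracting vehicle values gives:

ΔP = ΔS + (B_drug − B_vehicle)

Between two drugs, the vehicle term cancels:

ΔS₁ − ΔS₂ = (ΔP₁ − ΔP₂) − (B₁ − B₂)

Equal piezo gains therefore mean equal sleep gains only if B₁ = B₂. With your regimen, piezo can overstate sleep more under doxepin, especially in the dark phase, which would shrink its apparent benefit per hour.

Measure ΔS directly. Record EEG/EMG and piezo together in an implanted subset under vehicle and each drug, in balanced order with washouts. Divide plaque reduction by the EEG gain, carrying through the uncertainty in both. If a gain is indistinguishable from zero, the ratio is unstable, so report the two quantities separately. Until you have EEG denominators, do not rank the drugs by benefit per hour.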